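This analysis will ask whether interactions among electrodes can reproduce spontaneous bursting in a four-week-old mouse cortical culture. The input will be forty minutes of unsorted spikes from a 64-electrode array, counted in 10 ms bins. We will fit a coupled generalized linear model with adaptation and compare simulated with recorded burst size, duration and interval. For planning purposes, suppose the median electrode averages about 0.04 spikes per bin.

Both the likelihood and the simulator will be negative binomial, with variance λ + λ²/r at mean count λ. We will preset r to 0.2, a workable value at this firing level, and use a saturating nonlinearity, because exponential versions largely fail to burst when left to run.

Conventional Poisson sampling is unsuitable because it strips out variance mainly within bursts, where that variance destabilizes high activity and brings bursts to an earlier end. With parameters held constant, the result is frequent, overlong bursts, although the amount of lengthening is not established. Estimating the parameters afresh under Poisson makes bursting very sparse instead.

The model will be evaluated while driven solely by its own spikes, with a single burst detector applied to simulated and recorded counts. We expect mean size, duration and interval to fall somewhat short, and closely paired bursts to be missed. The deliverable will bundle the fitted parameters, the negative-binomial sampler and r, and all reported simulations will be generated from that bundle.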